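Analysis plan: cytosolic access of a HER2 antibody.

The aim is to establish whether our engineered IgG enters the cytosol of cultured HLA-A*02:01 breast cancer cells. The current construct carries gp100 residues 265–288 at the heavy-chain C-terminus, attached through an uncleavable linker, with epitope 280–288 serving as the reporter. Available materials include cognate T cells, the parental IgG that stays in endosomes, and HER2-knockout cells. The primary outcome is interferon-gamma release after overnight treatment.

The customary analysis counts any response above untreated cells as delivery. That fails here because a fusion ending at the epitope's last residue can load surface HLA directly, even with an uncleavable linker. Such loading could supply most of the response.

We will therefore base the primary outcome on rebuilt fusions that require proteasomal cleavage. They will keep the 15 upstream residues and end at 295, 301, or 304, giving native tails of 7, 13, or 16. We favor the longer two and exclude tails below seven, which block loading but are unlikely to be processed. Because this guidance derives from one other epitope on one platform, a screen will decide.

Cells will receive 0.5 µM fusion for 3 hours at 4 °C or 18 hours at 37 °C. The strongest warm responder with no cold response will advance.

We will claim delivery only if the parental carrier and HER2-knockout cells give background, TAP knockout substantially reduces presentation, and proteasome, ERAP1, and ER-to-Golgi inhibitors each nearly eliminate interferon-gamma while sparing responses to pulsed minimal peptide.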